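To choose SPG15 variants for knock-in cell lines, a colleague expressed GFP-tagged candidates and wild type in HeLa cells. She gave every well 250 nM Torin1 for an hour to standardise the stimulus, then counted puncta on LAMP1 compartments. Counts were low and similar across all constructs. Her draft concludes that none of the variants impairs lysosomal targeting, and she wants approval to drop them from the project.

This shortlist could discard real targeting mutants, because the treatment probably pushed wild type to the assay's floor. Within an hour, Torin1 drives AP-5/SPG11/SPG15 off HeLa lysosomes, below the level in fed cells. It traps mTORC1 on the membrane, possibly excluding the complex, whereas starvation releases mTORC1 and increases recruitment. That mechanism is unsettled, but a defective variant cannot be recognised against a reference that is itself cytosolic.

She should repeat the panel with vehicle and one hour of starvation. For wild type, she should also include Torin1 and an hour of 100 nM wortmannin to mark the floor. Co-staining should show mTOR dispersed in starved wells and punctate in Torin1 wells. Anti-GFP amplification will help if basal puncta are faint.

Using a common threshold and retaining empty cells, she should calculate each construct's starved-to-vehicle ratio of mean counts per replicate. Raw counts belong beside it, because ratios become unstable near zero. Once starved wild type clearly exceeds the floor, she can advance variants that fall short of it at comparable expression.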